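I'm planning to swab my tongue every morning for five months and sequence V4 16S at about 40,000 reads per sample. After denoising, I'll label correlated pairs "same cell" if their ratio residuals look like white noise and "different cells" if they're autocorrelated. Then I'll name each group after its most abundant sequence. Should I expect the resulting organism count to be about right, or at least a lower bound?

Best answer: You're using a pattern in time to answer a question about physical location. That works only if each arrangement leaves its own pattern, and it fails when different arrangements can imitate each other.

Tongue bacteria can do so. Sequences as distant as Haemophilus and Neisseria can pass your white-noise test, probably because the organisms share a microhabitat or depend on each other. Naming the group after one sequence would hide the other completely. Meanwhile, Veillonella variants that occur in one genome can fail it, perhaps because several strains carry different proportions. The first error lowers your count and the second raises it, so it isn't a lower bound. Their rates are unknown, so don't assume they cancel.

White noise doesn't establish "same cell", and autocorrelation doesn't establish "different cells". Keep the correlations as a candidate list, classify both sequences in each pair, and run local BLAST against whole genomes of both taxa and their relatives. Merge tight pairs with exact hits at separate loci in one genome. Split those that fit different taxa and miss each other's genomes by much more than about 1%, however flat their ratio. For close pairs never found together, report the count with and without merging.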